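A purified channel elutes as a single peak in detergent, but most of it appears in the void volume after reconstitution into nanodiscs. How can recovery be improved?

The channel is probably aggregating as detergent leaves, or excess lipid is forming liposomes. Run an empty disc control: a void peak there implicates the lipid ratio or scaffold.

1. Screen lipid ratios, starting near 60 POPC per MSP1D1 or 125 per MSP1E3D1, then 20 and 40% lower. Dissolve the lipid completely in cholate.
2. Use 8 to 10 scaffolds per channel to discourage shared discs, then remove empties through the channel's tag.
3. Try a larger scaffold, such as MSP2N2, if two lipid layers won't fit around the channel.
4. Add Bio-Beads in portions to about 0.5 g/mL, finishing overnight at 4 °C for POPC, with any stabilizing ligand present.

Compare 100 µL reactions by analytical gel filtration before concentrating. If all aggregate, try saposin particles or amphipols.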